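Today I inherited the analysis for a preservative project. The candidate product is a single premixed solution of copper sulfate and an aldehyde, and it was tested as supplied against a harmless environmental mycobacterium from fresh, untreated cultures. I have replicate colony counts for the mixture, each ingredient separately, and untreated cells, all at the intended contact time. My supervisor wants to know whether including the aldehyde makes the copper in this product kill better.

Does order of addition need testing? It would if either ingredient could arrive first. In *M. tuberculosis*, methylglyoxal sensitizes alongside copper but protects beforehand, and para-hydroxybenzaldehyde appears to do the reverse. Here both come from one bottle, so simultaneous exposure is the only schedule relevant to the question, and I already have those counts.

I'll do the ordinary calculation, log10(mixture / aldehyde only) − log10(copper only / untreated). Consistently negative values will mean more killing than the ingredients' separate effects predict. I'll report that for the premix, without requesting pretreatment experiments.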